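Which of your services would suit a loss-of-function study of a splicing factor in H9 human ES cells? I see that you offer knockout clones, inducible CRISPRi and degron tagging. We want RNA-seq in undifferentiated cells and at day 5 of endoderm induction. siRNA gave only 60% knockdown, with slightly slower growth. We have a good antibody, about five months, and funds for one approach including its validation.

Degron tagging is the best fit. It removes protein within hours, so you can separate direct splicing changes from secondary effects and deplete at either stage. Many splicing factors are essential, and slower growth at 60% knockdown hints that knockout clones could be unobtainable or adapted.

I would tag both alleles with FKBP12 F36V for dTAG depletion, choosing the terminus away from functional domains. Allow roughly three months for two validated clones, one for pilots and differentiation, and one for sequencing, with the schedule confirmed at quotation. Validation should cover genotype, karyotype, pluripotency and endoderm formation. Your antibody will show whether untreated tagged protein is at normal levels and whether depletion exceeds 90%.

Start with 100 to 500 nM dTAGV-1. Collect undifferentiated cells at about 6 and 24 hours, and treat endoderm for the same periods ending on day 5. Continuous treatment answers a different question, namely whether differentiation needs the factor. Use three replicates, with vehicle and compound-treated parental controls, and aim for 60 to 100 million read pairs per sample for splicing analysis.

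Inducible CRISPRi is better if neither terminus tolerates a tag, although it takes days and can silence during differentiation. Knockouts make sense only if the factor is known to be dispensable. Before ordering, check that all major isoforms share the end you plan to tag.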